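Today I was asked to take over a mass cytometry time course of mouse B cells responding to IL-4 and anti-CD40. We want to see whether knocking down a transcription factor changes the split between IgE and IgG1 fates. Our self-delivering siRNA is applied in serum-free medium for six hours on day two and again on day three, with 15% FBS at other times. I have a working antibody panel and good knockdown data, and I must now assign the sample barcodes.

Serum carries glucocorticoids that help B cells reach the IgE fate, whichever instrument counts them. Our delivery steps should therefore thin the IgE cluster and leave IgG1 looking fine. A nontargeting siRNA would suffer the same loss, so that control alone would never reveal it.

I'll supply 100 ng/mL corticosterone during each delivery. I am wary of dexamethasone here because it can encourage plasmablast-like expression, although I should watch those markers with either steroid.

For every mouse, I'll reserve barcodes for unbroken serum, bare delivery medium and several corticosterone levels, keeping solvent and handling alike. The right level makes the day-four IgE ratio (with steroid − bare)/(unbroken serum − bare) roughly one. Cells need intracellular staining after a minute in 0.1% trypsin, a cold serum quench and fixation, so I must check that my surface epitopes survive.

Targeting and control siRNAs will then share that steroid level. I don't know whether it affects uptake, so I'll reconfirm knockdown. Spare barcodes go to steroid-free pairs, in case our factor mediates the hormone's action.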